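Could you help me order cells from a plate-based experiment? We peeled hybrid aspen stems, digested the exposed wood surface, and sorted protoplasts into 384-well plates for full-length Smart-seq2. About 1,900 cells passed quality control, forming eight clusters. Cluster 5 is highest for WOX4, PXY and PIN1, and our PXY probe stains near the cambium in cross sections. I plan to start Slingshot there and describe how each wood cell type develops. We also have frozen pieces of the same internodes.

Hold off on that root. Peeling removes most cambial initials, and ray parenchyma also expresses those three genes, so cluster 5 could be an endpoint. Starting there would run the ray lineage backward, however deeply each well was sequenced. Your probe cannot settle this, because rays pass through the young xylem beside the cambium. Establish the endpoints first.

1. Laser-microdissect references from your frozen internodes. Take fibers from transverse sections, pitted vessels from tangential sections, and rays only from the center of tangential sections, since oblique rays at the edges overlap fibers. Collect three replicates per type, each about 1.6 square millimeters of 16-micrometer cryosections, and sequence them. Allow roughly six times longer for cutting rays.

2. Correlate every cluster with each reference across the whole transcriptome. Separately, count genes upregulated in both, using adjusted P below 0.05 and at least twofold enrichment. Name a cluster only when the measures agree. This step matters most.

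3. Look for photosynthesis genes in rays, expansins in vessels, and strong secondary-wall and monolignol expression in fibers. Moderate monolignol expression is compatible with rays.

4. Inspect ANT and PEAR1. Near absence suggests that initials and phloem left with the bark.

5. Trace each endpoint's upregulated genes backward through the remaining clusters, seeking separate ray and fusiform origins. Their intermediates are similar enough to merge on a UMAP. Meristem gene sets should peak at the origins, and wall genes should rise toward vessels and fibers. Compare that order with expression in serial tangential sections, treating HD-ZIP III genes only as support. Then run Slingshot from those origins.

This approach comes from poplar, and other labs' results are mixed, so let cluster 5's match to your own references decide whether the concern applies. The early identities and paths remain hypotheses without lineage tracing.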